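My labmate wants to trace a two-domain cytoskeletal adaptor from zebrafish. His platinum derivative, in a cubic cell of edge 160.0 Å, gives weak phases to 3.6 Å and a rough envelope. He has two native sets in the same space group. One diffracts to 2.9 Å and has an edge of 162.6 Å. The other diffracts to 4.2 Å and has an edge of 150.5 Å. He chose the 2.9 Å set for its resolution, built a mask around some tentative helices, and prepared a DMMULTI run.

His choice is sound, and he should run the job. Choosing a partner by resolution causes trouble when the best crystal also has a much altered cell. Strong shrinkage can accompany domain movements, and then a single operator cannot bring the densities into agreement. In that situation it is safer to begin with a closer cell, even one with poorer data.

Here the best crystal is already the closest. Its edge differs from the derivative's by 2.6 Å, or about 1.6%, which is small enough to make a similar conformation likely and can be large enough to add phase information. The crystal that has contracted by about 6% is the poorer one, and he has no need to start with it.

He should confirm consistent indexing, supply the native amplitudes and sigmas, and let the operator refine from near identity. He can then extend the phases gradually towards 2.9 Å, watching for better connectivity and new secondary structure. If the map becomes interpretable, he can build directly into it and follow Rfree.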